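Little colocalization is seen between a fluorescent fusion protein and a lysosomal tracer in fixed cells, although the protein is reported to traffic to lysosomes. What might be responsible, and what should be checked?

The likeliest explanation is that the protein reaches lysosomes but its tag stops being visible there. GFP and YFP are quenched by acid and eventually degraded. Lysosomal GFP can stay dark even after PFA fixation and storage in neutral buffer, possibly from residual acidity. Permeabilize with 0.25 mg/mL saponin in neutral PBS for 20 minutes and compare with unpermeabilized cells at identical settings. If signal appears in tracer-positive compartments, the tag was masked. If not, test for proteolysis. Treat live cells with 100 nM bafilomycin A1 for four to six hours, or leupeptin plus E-64d to disturb trafficking less, and stain with an antibody against the tag. If overlap appears, turnover or quenching was hiding it, and a more resistant tag such as mCherry should help.

Next, check the tracer against LAMP1 staining. LysoTracker is poorly retained after fixation and permeabilization, and dextran must be a fixable form, ideally loaded overnight and chased for three to four hours.

If both labels are sound, only a small fraction of the protein may be in lysosomes at any moment, or delivery may need a stimulus, so run a time course with EEA1 and Rab7. Overexpression or a tag that masks a sorting motif can also misroute it. Strong ER or surface signal would suggest this, so compare dim cells with the endogenous protein and try tagging the other end.

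Finally, inspect single confocal sections. A membrane protein can form a ring around a luminal tracer and give poor pixel correlation despite being in the same organelle.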